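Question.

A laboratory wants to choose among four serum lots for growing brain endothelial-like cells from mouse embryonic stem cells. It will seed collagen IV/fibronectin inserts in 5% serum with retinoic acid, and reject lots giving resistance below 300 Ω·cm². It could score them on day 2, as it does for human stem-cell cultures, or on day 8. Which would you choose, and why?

Model answer. This is a pass-or-fail test taken once, and one proposed date is inherited from another kind of cell. A single low value cannot distinguish a process that is under way from one that will never happen, so a premature test rejects capable candidates. Bacteriologists meet this when typing *Campylobacter fetus* by its production of hydrogen sulfide. Slow producers are negative on day three and get mislabelled, though most are positive by day five.

The candidates here are serum lots. Even under good conditions the mouse cells give only about 140 Ω·cm² on day 3, so scoring on day 2 would probably reject all four, including any excellent one.

I would choose day 8. Many human models peak at two days, whereas these cells reach 350–400 Ω·cm² after about a week. That timing is an observed property, with no known explanation. Feed every insert daily with its assigned lot and 10 µM retinoic acid. Keep the collagen IV/fibronectin, since laminin-511 gives less than half the resistance and could also fail good serum. Track the readings, and compare lots on the plateau, expected within days 5–10.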